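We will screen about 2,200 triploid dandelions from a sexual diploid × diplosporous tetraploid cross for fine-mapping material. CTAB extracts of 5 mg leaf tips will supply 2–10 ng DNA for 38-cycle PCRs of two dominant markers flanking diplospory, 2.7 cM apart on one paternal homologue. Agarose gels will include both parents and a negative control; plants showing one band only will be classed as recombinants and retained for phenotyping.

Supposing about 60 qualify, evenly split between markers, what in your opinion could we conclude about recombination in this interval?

I start with what a single band means: one sequence amplified and the other didn't. A crossover does that, but so does a failed reaction, perhaps from dandelion phenolics, and a stray product can do it in a noncarrier. The parental and negative controls cannot see errors in individual tubes.

About half the offspring should inherit the marked homologue. With no recombination at all, roughly 2.7% dropout per reaction among those 1,100 carriers would give 60 single-band plants, evenly split. That rate is conceivable, so symmetry alone proves little.

However, the markers are already mapped 2.7 cM apart, which predicts about 59 true recombinants. Errors would add to these, with even 1% dropout bringing the total to around 80. For artefacts to dominate, crossovers would have to be largely absent and errors would have to replace them almost exactly. I find that unlikely, especially as 2–10 ng is ample for 38 cycles and a bad extract would tend to lose both bands.

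I would conclude that the interval recombines at about the mapped rate, roughly 2–3.5 cM, with both reciprocal classes recovered and most candidates probably genuine. I would retype the 60 from fresh extracts with an internal amplification control before using individual plants to position diplospory.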